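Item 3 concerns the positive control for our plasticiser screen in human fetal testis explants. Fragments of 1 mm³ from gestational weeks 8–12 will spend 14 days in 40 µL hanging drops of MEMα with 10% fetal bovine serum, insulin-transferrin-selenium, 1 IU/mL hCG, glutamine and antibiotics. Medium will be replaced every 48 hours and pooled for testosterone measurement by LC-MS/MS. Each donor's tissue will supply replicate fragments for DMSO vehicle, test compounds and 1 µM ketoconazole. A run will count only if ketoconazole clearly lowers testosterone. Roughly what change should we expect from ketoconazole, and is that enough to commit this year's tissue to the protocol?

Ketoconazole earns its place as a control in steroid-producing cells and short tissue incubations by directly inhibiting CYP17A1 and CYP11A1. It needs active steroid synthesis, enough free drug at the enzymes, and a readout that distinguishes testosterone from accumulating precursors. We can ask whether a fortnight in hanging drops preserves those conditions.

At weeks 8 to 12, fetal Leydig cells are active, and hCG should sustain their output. Could that same stimulation work against our control? Serum binds some ketoconazole, so 1 µM probably gives a partial block. Meanwhile hCG increases cholesterol delivery and enzyme expression, which over a fortnight might restore much of the lost output. Regular medium changes maintain exposure and LC-MS/MS separates testosterone from precursors, but neither would prevent such compensation.

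We cannot calculate how far it goes, or whether the tissue can manage without hCG. For those points we must rely on experimental findings. Without hCG, tissue of this age generally makes readily measurable testosterone over 14 days, and this dose tends to cut it by around half or more. Adding hCG can erase a clear effect, although support for that is slight and laboratories have had mixed results.

We should therefore allow for little or no fall in the present medium, which is not enough to commit this year's tissue. We should omit hCG from the base medium and first split a few donors' fragments between vehicle and 1 µM ketoconazole, each with and without hCG, to check that our control works.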